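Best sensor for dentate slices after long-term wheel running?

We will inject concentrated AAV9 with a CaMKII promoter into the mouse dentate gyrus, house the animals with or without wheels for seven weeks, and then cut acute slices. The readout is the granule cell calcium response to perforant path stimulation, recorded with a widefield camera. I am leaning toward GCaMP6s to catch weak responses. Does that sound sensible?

Use GCaMP6f, even though weak responses will be harder to see. Abundant GCaMP6s or jGCaMP8s in granule cells can trigger generalized seizures in the living mouse, usually around six to eight weeks after injection, so you might be slicing epileptic tissue in both groups. GCaMP6f rarely does this. Find the smallest dose that gives readable responses in a seven-week dilution pilot. Because the supporting evidence is sparse, check those animals weekly with 24–48 hours of EEG, EMG and video. Healthy-looking slices cannot tell you what happened in the cage.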